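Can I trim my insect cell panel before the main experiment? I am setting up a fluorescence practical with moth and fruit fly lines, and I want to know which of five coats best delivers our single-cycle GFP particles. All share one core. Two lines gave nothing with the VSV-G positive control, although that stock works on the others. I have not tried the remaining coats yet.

Try all five coats on both lines first. They may exclude only VSV-G and admit another coat efficiently, so trimming now could cost you good combinations. Compare each with replicate wells of the same line given an equal dose of coatless particles. Repeatable GFP above that background from any coat shows that the core works, and the line belongs in your panel. If everything fails, the cause is still unknown. Also avoid dividing by VSV-G, since its poor entry would exaggerate the other scores. Compare each stock against itself on one susceptible line.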